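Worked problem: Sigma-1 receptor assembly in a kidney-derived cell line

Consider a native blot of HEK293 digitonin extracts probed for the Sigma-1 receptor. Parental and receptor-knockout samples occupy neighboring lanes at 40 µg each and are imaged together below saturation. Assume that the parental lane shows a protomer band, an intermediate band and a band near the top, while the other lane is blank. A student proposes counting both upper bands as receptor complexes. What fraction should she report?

Her proposal is correct. A high band must be excluded when it persists unchanged without the receptor, as the top region does on heavily loaded native blots of ARPE-19 RIPA lysate. Here the knockout lane is empty on the same gel, at the same load and exposure, so all three bands depend on the receptor. Genuine oligomers can be very large, and height alone is no reason to discard one.

Using the parental lane's intensities, she should report (top + intermediate)/(top + intermediate + protomer) as the fraction of extracted receptor in complexes.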